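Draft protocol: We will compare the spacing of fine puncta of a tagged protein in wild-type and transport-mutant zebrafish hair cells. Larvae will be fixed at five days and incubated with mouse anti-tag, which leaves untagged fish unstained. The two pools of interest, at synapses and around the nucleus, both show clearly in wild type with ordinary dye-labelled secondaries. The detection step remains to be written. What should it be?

Comments: Cross-reaction is unlikely to trouble you, since untagged fish stay blank. A transport comparison also raises the question of sensitivity, because protein on its way somewhere can be too dilute to see in any genotype. Cell-body Cdh23 escapes conjugated secondaries in this way, despite labelled bundles, and needs biotinylated secondary, avidin-biotin-peroxidase and tyramide.

For that to happen, a relevant pool must be undetectable in the control, and both of yours are plainly visible. Ordinary detection will serve, and it keeps neighbouring puncta sharper than tyramide would.

1. Wash out the primary five times for 30 minutes in PBS with 0.01% Tween-20.
2. Incubate in fluorophore-conjugated anti-mouse overnight at 4°C.
3. Wash again and mount in antifade.
4. Image both genotypes identically, and measure spacing in each pool.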